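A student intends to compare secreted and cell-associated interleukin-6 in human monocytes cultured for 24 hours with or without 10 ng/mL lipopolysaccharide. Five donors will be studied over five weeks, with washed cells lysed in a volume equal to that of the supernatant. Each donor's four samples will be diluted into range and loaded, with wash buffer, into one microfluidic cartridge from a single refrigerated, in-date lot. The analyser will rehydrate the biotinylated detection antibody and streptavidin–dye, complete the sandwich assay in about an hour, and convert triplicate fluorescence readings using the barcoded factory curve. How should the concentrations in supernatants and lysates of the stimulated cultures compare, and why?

Interleukin-6 has a signal peptide and leaves through the endoplasmic reticulum and Golgi soon after synthesis, with little storage in monocytes. The supernatant therefore accumulates most of the 24 hours of output, while washed cells contain mainly what was in transit at harvest. Because the volumes are equal, the dilution-corrected concentrations compare directly as amounts.

Reagent ageing or run-to-run variation could shift the signal away from the factory curve over five weeks. With one refrigerated, in-date lot, though, I would expect variation of roughly 10 to 15% or less. Each donor's samples also share a cartridge, so a common shift largely cancels in the ratio. Lysis buffer could reduce recovery, but a diluted, mild detergent would hardly cause the tenfold or greater error needed to alter the comparison.

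The student should find much more interleukin-6 in the stimulated supernatants than in the matching lysates, roughly ten to a hundred times as much or more, because the protein is continually exported and accumulates in the medium. Depending on donor and cell density, supernatants will probably contain several to tens of ng/mL. Stimulated lysates should still exceed unstimulated ones, and both unstimulated fractions should be low.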